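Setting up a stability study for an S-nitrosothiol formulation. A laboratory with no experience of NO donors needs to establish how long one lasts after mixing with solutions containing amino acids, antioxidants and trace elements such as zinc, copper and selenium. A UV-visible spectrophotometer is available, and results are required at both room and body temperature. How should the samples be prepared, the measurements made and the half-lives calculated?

Follow the loss of the S-nitrosothiol absorbance near 335 nm in a thermostatted quartz cuvette at 25 and 37 °C. Practise with S-nitrosoglutathione (GSNO), which reads about 0.46 at 0.5 mM in a 1 cm cell (extinction coefficient about 920 per molar per centimetre).

Make a fresh 10 mM stock in ultrapure water and keep it on ice in the dark. Test it in vehicle alone, with amino acids, with antioxidants, with each trace element and in the complete mixture, all at their intended concentrations and pH. Include a vehicle control with 0.1 mM DTPA to reveal contaminating metals, but keep chelators out of the test mixtures because they mask copper's effect. Expect the fastest losses with copper plus ascorbate or cysteine, and with selenite plus thiols.

Bring each solution to temperature, blank on it, add donor to 0.5 mM (or your use concentration, if measurable), mix and cap with consistent headspace. In a pilot, read every 10 seconds for five minutes, then progressively less often. Run three independent preparations with at least ten points over three half-lives, or across the intended use period for slow reactions. Keep samples dark between readings and check the final pH.

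Run donor-free mixtures alongside and occasionally scan from 300 to 700 nm, since antioxidant breakdown products and colloidal selenium can interfere. If they do, or the donor is below about 50 µM, use HPLC. Use it also to confirm mixtures containing thiols, which can accept the NO group with little change in absorbance.

With a thiol and roughly 10 µM selenite or more, absorbance can fall and then rise as secondary products form, mimicking surviving donor. If so, fit only the falling phase and check whether the 335 nm band has gone at the minimum. Do not subtract the donor-free control here, because the donor may alter product formation.

Otherwise, subtract the matching control. Fit an exponential decay with a constant offset. The half-life is 0.693 divided by the rate constant, so 0.023 per minute gives 30 minutes. If the fit is poor, report the observed time to 50% loss and the starting concentration. Give the mean and standard deviation at each temperature, plus the time to 10% loss, which is usually more useful for setting a use period.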